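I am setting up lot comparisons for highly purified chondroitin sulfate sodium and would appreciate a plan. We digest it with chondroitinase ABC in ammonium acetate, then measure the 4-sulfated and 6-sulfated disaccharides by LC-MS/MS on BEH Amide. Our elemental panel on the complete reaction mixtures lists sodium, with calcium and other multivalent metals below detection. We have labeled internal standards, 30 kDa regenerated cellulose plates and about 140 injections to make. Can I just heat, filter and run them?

Yes, you can. The case that calls for something extra is a digest containing calcium, whether from a heparinase buffer or from a specimen such as urine. Such digests reportedly make BEH Amide lose separation quickly, and excess EDTA is added after digestion to protect it, although the evidence is limited and the mechanism presumed. Your panel covers the complete mixture, including enzyme and substrate, and finds no calcium. You therefore have no established reason to add a nonvolatile chelator.

I would proceed as follows:

1. Pass water and acetonitrile through a spare filter well and look for polymer peaks 44 Da apart. Keep your regenerated cellulose plates, since polyethersulfone and polypropylene versions can release PEG-like contaminants whatever the buffer.
2. Put internal standard into the lot samples, calibrators and blanks, and carry them all through the same handling.
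3. Digest to completion, confirming on one lot that a longer incubation releases no more product.
4. Seal the plate and inactivate the enzyme for 10 minutes at 95 °C.
5. Cool it, then centrifuge for 5 minutes at about 3,400 × g.
6. Transfer the supernatants to the filter plate and repeat that spin.
7. Combine each filtrate with the same volume of acetonitrile in a glass insert.
8. Inject pooled digest until retention and separation settle, then run the lots in random order with that pool at regular intervals.
9. Quantify each isomer against its own calibration curve, and divide the 4-sulfated amount by the 6-sulfated amount to compare lots.

Check the pool's retention, peak width and isomer resolution as you would in any long sequence. Revisit the workup if you later bring in a calcium buffer, crude cartilage extracts or tablets with mineral fillers. For these purified lots, your ordinary preparation is the right one.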